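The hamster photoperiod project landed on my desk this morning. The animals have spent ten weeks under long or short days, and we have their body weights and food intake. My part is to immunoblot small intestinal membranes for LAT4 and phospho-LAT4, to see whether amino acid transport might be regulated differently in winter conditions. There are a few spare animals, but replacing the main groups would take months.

My instinct is to scrape and freeze, since phosphates can be lost quickly. The greater danger, though, is losing the transporter itself. Scraping likely exposes broken cells to mucus and gut proteases, and I could end up with no usable band in any animal. Thorough washing followed by release of unbroken villi is worth the extra time.

I'll need calcium- and magnesium-free PBS, with everything held at 0–4°C. I'll include protease and phosphatase inhibitors during collection, chelation and lysis.

1. I open each segment and clear the mucus with a coverslip tilted to 45°, lightly enough that the mucosa stays put.
2. I cut 1–2 cm lengths into 20 mL PBS and wash them three times in that volume, shaking hard for ten seconds per wash.
3. I rotate them slowly for half an hour in PBS plus 2 mM EDTA, then drain them.
4. I collect one fraction after five gentle inversions in 20 mL PBS, and another after 15 vigorous ones in fresh PBS. The microscope tells me whether more agitation is needed.
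5. I pellet the villi for five minutes at around 400 × g, resuspend in PBS, and spin for three minutes at around 180 × g, discarding the suspended cells and debris.
6. I sonicate for five seconds, twice, in 200 µL of buffer (200 mM mannitol, 80 mM HEPES, 41 mM KOH, pH 7.5).
7. I spin at 2,000 × g for 15 minutes and take the supernatant to 100,000 × g for an hour. That pellet is resuspended in 30 µL buffer, snap-frozen and kept at −80°C.
8. I leave 15 µg in reducing Laemmli buffer for 20 minutes at room temperature, blot it, and divide phospho-LAT4/actin by total LAT4/actin.

This is a mouse procedure whose advantage has not been quantified. Daily phosphorylation changes survive it, but some drift is possible. The spare hamsters will show whether our antibodies cross-react and whether I get full-length protein or fragments.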